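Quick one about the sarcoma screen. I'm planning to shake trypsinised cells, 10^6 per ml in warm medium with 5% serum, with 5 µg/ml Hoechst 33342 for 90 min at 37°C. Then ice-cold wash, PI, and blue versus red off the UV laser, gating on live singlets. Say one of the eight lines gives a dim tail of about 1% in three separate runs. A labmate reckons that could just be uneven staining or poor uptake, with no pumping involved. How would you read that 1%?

Let's ask what could leave one cell in a hundred dim without a pump. We'll start with the staining tube. Serum binds some Hoechst and plastic may take a little, but both lower the free dye for every cell. Clumps could shield their interiors, but we have a trypsinised, shaken suspension and a singlet gate. The dye crosses membranes readily, and 90 minutes at 37°C at this concentration and density is standard loading. For uneven access to explain the tail, a small group of cells would have to escape a well-mixed dye three times, in just one of eight lines. That seems unlikely. General understaining would tend to shift and smear the whole profile, so well-resolved G1 and G2 populations would count against poor uptake too.

Next we ask whether handling creates dim cells. Trypsin and shaking can injure cells, but leaky membranes admit PI, and we exclude those. Apoptotic bodies or cells with reduced DNA can be dim while excluding PI, so we should check that the tail has normal scatter and curves away from G1 towards low blue and red. With healthy cultures, I would expect little of a steady 1% to be debris. As for the remaining steps, warm medium keeps pumps supplied with energy, and the cold wash stops efflux and preserves the difference already made. Neither should invent a subpopulation.

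So we would read the 1% as a reproducible side population, most likely caused by efflux, with your labmate's explanation the less likely one. Before stating the mechanism as established, we would stain a parallel tube with verapamil at about 50 µM, or Ko143 at about 1 µM for ABCG2, expecting the tail to collapse with the appropriate inhibitor. That would also fix the gate, though it would not show that these are stem cells.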